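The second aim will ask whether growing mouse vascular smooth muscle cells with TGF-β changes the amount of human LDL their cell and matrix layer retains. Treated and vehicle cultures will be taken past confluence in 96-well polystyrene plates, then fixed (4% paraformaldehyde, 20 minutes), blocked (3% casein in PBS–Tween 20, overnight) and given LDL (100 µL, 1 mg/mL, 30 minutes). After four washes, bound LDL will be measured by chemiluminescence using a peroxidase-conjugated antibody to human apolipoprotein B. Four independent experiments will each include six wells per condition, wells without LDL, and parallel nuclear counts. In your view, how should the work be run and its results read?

Each well receives 100 µg of LDL, and probably only a tiny fraction stays, so supply won't limit binding. The fixed cells cannot internalize or degrade it, leaving it to bind the layer, stick to plastic or wash away.

I wonder first about the plastic, since LDL adsorbs readily to bare polystyrene. Here, though, the floor is covered by a post-confluent layer, and exposed surfaces have had overnight casein and Tween. Residual wall binding should be small and similar in both conditions, mildly diluting a fold change. To create a difference, TGF-β would have to expose substantial area that also escaped blocking. Inspecting the layers and adding blocked, cell-free wells with LDL will check that cheaply.

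Next come the washes, which remove weakly held particles. That suits a question about retention, although I'd rinse out the blocker and use detergent-free physiological buffer for binding and washing, since Tween can disturb LDL. The antibody then reports the remaining apoB, with each condition's no-LDL wells covering cross-reactivity and endogenous background.

Finally, TGF-β could change the number of cells doing the retaining, possibly by as much as the signal changes, but the nuclear counts will show that.

I'd run it essentially as planned, within the linear detection range. Subtract the matching no-LDL background, average the six wells, and compare treated with vehicle across the four paired experiments, both per well and per nucleus. A consistent difference means TGF-β changes LDL retention by the fixed cell and matrix layer. Attributing it specifically to proteoglycans would take a glycosaminoglycan digestion.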